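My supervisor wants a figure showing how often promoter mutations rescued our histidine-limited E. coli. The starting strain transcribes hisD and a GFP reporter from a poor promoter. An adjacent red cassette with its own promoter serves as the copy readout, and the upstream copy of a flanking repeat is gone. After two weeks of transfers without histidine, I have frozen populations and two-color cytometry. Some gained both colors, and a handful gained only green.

Most people would gate on green-only cells and plot those as promoter mutants. I can't justify that, because cells gain nothing from red. A duplication with an endpoint between the reporter and the red cassette lands in the same gate. Removing the repeat makes duplications rarer, but a particular substitution appears only about once in 10^10 divisions, so they can still win. Once present, two copies provide the homology for rapid expansion. Even a small error across the experiment could swallow the very category I'm plotting.

Here is what the figure needs.

1. I'll streak the candidates and take one bright green and one parental-looking colony apiece, limiting growth with histidine so that extra copies aren't lost.
2. Above all, I'll quantify hisD DNA by qPCR alongside a faraway single-copy locus. After checking that efficiencies are close to 100%, I'll calculate copies as 2^(−ΔΔCt), with ΔΔCt = (hisD Ct − reference Ct) in the isolate − (hisD Ct − reference Ct) in the parent. Several parental preparations will define what counts as one copy.
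3. I'll sequence each isolate's promoter.
4. I'll measure green after brief growth with histidine, where growth rates are comparable, and divide the background-corrected fold change by copies. Multicopy isolates scoring about one get plotted as amplification alone. Those well above one may carry an additional mutation.
5. I'll leave brighter single-copy isolates with parental promoters unassigned while I search upstream and for changes acting in trans.
6. I'll verify promoter changes by moving them into the parent, and amplified segments by sequencing across their junctions.

I can't borrow an expected split, since the evidence is narrow and the outcome depends on the promoter and selection. Titrating inducible hisD without histidine will help. If doubling our baseline does nothing, amplification may fail. If growth levels off early, amplification may be enough, and if it keeps rising, both changes may occur together.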